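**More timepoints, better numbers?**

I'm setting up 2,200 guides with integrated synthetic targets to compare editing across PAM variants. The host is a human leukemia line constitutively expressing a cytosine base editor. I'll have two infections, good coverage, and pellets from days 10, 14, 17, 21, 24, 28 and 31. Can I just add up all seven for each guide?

Pool only the stable days. In these screens, average editing falls and replicates agree less from about three weeks after infection, even with good coverage. Edits are permanent, but cells multiply unequally, so adding everything brings in your least reproducible samples.

Find the window by comparing mean editing, replicate correlation at positions 4–8, and correlation between days. Drop guides under 100 reads in any retained sample, sum within each infection, and recheck agreement before merging the two. Plan on pooling days 10, 14 and 17 and leaving out day 21 onward.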